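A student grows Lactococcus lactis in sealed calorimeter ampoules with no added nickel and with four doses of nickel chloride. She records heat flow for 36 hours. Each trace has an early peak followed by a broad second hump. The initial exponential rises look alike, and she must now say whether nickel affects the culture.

**1. What would a quick verdict of "no effect" overlook?**
Nickel could alter the second hump, or shift maximal rate and nutrient affinity so that they cancel initially.

**2. How should she separate these possibilities?**
She should plot heat flow P against cumulative heat H and fit each hump separately with P = r0·H·(H0 − H)/(H0 − H + Hf). This gives maximal rate r0, exhaustion heat H0 and half-saturation constant Hf.

**3. What should she compare?**
She should compare both r0 and Hf with the nickel-free values, hump by hump. Larger Hf means lower apparent affinity.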